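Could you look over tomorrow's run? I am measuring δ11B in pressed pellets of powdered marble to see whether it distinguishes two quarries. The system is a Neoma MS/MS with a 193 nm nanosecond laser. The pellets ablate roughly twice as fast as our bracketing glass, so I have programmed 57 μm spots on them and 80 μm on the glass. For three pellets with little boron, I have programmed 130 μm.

Give the glass and every pellet the same diameter, within 10 μm, and identical fluence, repetition rate and mode. Choose the size at which your poorest pellet yields about 40 mV of 11B on 10^11 Ω amplifiers.

On this system, sample spots wider than the standard's tend to raise δ11B, reversing the fall expected from plasma loading, so 130 μm could invent a quarry signature. Shrinking to 57 μm to balance ablated mass merely costs precision. The evidence is still narrow, so verify your final settings on a pelleted carbonate of known composition.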